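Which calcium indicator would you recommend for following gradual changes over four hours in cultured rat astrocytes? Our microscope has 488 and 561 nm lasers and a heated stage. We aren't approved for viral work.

I'd use a genetically encoded indicator delivered by plasmid transfection, which needs no virus. GCaMP6s with mCherry, ideally as a fusion, suits your two lasers. It won't leak out over four hours as dyes do, and the green/red ratio corrects for much of the drift in focus and cell shape.

Start with about 0.5 µg DNA per 24-well coverslip and a lipid reagent at 70% confluence, change the medium after four hours, and image two days later. Efficiency in primary astrocytes is modest, but a few moderately bright cells per field are enough. Check that your local approval covers plasmids.

Image every 30 to 60 seconds at low laser power, with autofocus if available. Astrocytes have spontaneous transients, so use a running median to follow the baseline. Without CO2 control, use HEPES-buffered, phenol red-free medium, since GCaMP is pH sensitive, and cover the dish to prevent evaporation.

If you need most cells labelled or can't transfect, choose Cal-520 AM, which is retained better than Fluo-4. Load 2 to 5 µM with 0.02% Pluronic for 45 to 60 minutes. Expect some loss at 37°C, and consider loading separate coverslips for each time point. Probenecid helps retention but also blocks astrocyte pannexin channels.

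Either way, run a four-hour vehicle control first, finishing with 100 µM ATP to confirm that the cells still respond.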